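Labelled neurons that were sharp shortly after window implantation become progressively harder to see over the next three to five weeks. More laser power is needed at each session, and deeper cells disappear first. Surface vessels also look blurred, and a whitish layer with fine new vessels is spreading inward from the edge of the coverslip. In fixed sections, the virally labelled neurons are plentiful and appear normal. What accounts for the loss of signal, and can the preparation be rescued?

This is almost certainly tissue regrowing under the coverslip, most likely thickened, vascularized dura and fibrous scar, sometimes with new bone. It scatters the excitation light and degrades the focus, so deep cells vanish first. The blurred surface vessels put the problem above the brain, and the healthy histology argues against lost expression or toxicity.

Look under a dissecting scope after cleaning the glass. A soft looking film carrying fine vessels suggests dura, while a dense, sharply edged plate continuous with the skull suggests bone. A two-photon stack helps too, since collagen gives a second harmonic signal at half the excitation wavelength, showing the layer's thickness. Pus, swelling or an unwell mouse would suggest infection and needs the vet.

Rescue is often possible, but an advancing layer rarely clears by itself, and anti-inflammatory drugs won't remove it. If the centre is still usable, collect your key data now and avoid continually raising the power, which risks heating. For a valuable animal, and if your protocol allows, drill away the cement under anaesthesia, lift the glass under saline, and remove the membrane and any bone with fine forceps. Control bleeding with saline-soaked gelatin sponge, fit fresh glass and allow one to two weeks before imaging. Stop if the tissue is stuck to the pia. Regrowth can recur, so for heavily overgrown windows I'd take the histology and start again.

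For the next cohort, the most useful change is to eliminate the space under the glass. Bond one or two 3 mm coverslips to a 4 or 5 mm one with optical adhesive, so that the plug fits the craniotomy snugly and rests gently on the dura. Drill intermittently with cooling, clear all bone dust and blood, and keep glue off the dura. Dexamethasone at about 2 mg/kg before surgery limits swelling. Photograph each window weekly, so you can spot ingrowth early and image those animals first.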